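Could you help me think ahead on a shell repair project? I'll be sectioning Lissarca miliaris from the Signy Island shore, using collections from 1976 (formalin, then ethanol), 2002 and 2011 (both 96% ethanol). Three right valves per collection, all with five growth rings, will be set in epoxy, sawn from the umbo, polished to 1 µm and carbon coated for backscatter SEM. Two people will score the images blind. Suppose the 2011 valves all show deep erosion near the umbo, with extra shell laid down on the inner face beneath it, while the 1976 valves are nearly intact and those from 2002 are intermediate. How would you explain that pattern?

Preservation needs considering first, because it differs between collections. Besides fixing tissue, unbuffered formalin generates formic acid, which etches carbonate. However, that would damage the 1976 valves most, and they are nearly intact. Ethanol can acidify slightly in storage, but carbonate is barely soluble at 96%, and the 2011 valves have spent the least time in it. Neither fluid could build an organised shell layer precisely beneath an eroded patch. That requires a living mantle.

Preparation could also mimic loss. Epoxy shrinkage can lift the periostracum, sawing and wet polishing can chip or lightly etch edges, and the carbon coat slightly dampens contrast. These effects are small and shared by all collections. Genuine cavities should also be filled with resin, showing that they predate cutting.

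The best explanation is therefore that the later animals suffered more erosion during life and responded by thickening the shell from inside. The umbo is the oldest shell and the likeliest to lose its protective periostracum, while matching at five rings makes age an unlikely explanation. Microbial boring, abrasion or chemical dissolution could be responsible, and fine tunnels in the sections would favour borers. The pattern supports greater damage and repair in the later collections, but does not itself identify warming or acidification as the cause.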